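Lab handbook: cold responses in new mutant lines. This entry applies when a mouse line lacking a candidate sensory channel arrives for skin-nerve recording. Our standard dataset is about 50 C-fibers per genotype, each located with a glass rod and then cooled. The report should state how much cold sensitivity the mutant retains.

1. Calculate percent responders from rod-located units only, because searching with cold inflates it.
2. Add a separate ice search in every genotype. Fifty units can miss a vigorous class comprising 6% (3/n), even a mechanosensitive one, making different lines look alike.
3. Hold the bath at 33–35°C, since cooler baselines can mask sensitive fibers.
4. Move ice slowly above the corium without contact, so that brisk firing reflects cooling. Isolate, rewarm and cool each responding unit.
5. Log at least 100 filaments per line, including negatives, because absence means little without comparable effort.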